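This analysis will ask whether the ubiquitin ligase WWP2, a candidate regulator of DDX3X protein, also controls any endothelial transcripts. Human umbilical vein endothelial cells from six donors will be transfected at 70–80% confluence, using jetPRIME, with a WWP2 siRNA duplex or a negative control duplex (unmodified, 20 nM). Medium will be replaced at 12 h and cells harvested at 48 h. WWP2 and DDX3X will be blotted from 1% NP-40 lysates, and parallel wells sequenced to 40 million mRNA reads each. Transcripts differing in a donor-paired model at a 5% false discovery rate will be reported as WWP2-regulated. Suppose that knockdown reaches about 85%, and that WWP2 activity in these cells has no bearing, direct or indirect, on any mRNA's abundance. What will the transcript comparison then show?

If WWP2 affects no mRNA, any systematic difference beyond its own transcript must come from the duplexes. Transfection stress is shared by both arms and should largely cancel, but sequence-specific effects will not.

An unmodified siRNA also acts like a microRNA, repressing transcripts whose 3′ UTRs match guide nucleotides 2–8. At 20 nM this is likely to lower many mRNAs by roughly 20–50%, and the control duplex has its own set of targets. Because every donor receives the same two sequences, these shifts will recur, and six pairs at 40 million reads should detect many of them. The 5% false discovery rate offers no protection because the differences are real.

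You should therefore see WWP2 mRNA strongly reduced, plus roughly tens to hundreds of other significant transcripts that would be wrongly reported as WWP2-regulated. The downregulated set should be enriched for matches to the WWP2 siRNA's seed, and a convincing knockdown blot won't validate any of them. Add at least two WWP2 duplexes with different seeds, preferably seed-modified and at a lower dose, and check for seed enrichment. Attribute a change to WWP2 only if it agrees across duplexes or is reversed by siRNA-resistant WWP2. Under your assumption, essentially none would pass.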